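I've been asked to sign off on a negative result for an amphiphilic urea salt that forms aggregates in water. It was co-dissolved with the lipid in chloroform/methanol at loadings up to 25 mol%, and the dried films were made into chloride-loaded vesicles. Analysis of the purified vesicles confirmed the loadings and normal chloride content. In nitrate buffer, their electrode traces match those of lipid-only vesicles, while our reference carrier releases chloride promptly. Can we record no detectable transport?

I would hesitate if this salt had been added from a water stock. Self-associating amphiphiles can look inactive that way yet transport from DMSO, so such negatives need a DMSO retest. Evidence for that effect is mixed, and comparing stocks side by side is how I would check it. Here, though, the salt went into the lipid film and was measured in the finished vesicles. There was no delivery from a stock that could have failed. The controls behaved, so I'll record no detectable chloride/nitrate exchange when preincorporated at up to 25 mol%.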